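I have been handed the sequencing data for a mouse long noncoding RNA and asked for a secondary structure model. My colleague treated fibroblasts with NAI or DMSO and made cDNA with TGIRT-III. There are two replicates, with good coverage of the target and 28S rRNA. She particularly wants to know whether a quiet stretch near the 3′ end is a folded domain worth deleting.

Before I call that stretch folded, I need to count its adenines. My instinct says that a quiet A is a paired A, because adenine lights up in so many SHAPE protocols. With NAI read by TGIRT-III, however, it can gain the fewest mutations of any base. If I normalize everything together, the software may build helices out of open adenines.

That expectation has a slim basis, namely one plant protocol using first-strand buffer with betaine. I will ask about her buffer and let her data set the size of any gap.

First, I will retain positions covered by at least 1,000 reads in both libraries and subtract the DMSO mutation rate from the NAI rate.

Second, while nothing is yet normalized, I will plot cumulative distributions of treated and control rates for each base. I will divide the average adenine increase by the average for the remaining bases and see whether the replicates agree. I expect A to trail, and I have no prediction for the order of the rest.

Third, I need places where I already know the answer, so I will compare bases at accessible, unpaired sites in 28S. If A trails there too, I should suspect the assay. I still won't know whether fewer adducts formed or fewer became mutations.

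Fourth, I will ask whether paired and unpaired ribosomal adenines can be told apart. If so, I can try giving each base its own normalization. If not, I will mark adenines as missing data, since boosting them would just boost noise. Neither fix is validated, so I will keep one only if it brings the predicted ribosomal fold closer to the accepted one.

Finally, I will compare the quiet stretch with its neighbors in 50-nucleotide windows, then repeat using only C, G and U, because averaging cannot cancel a composition effect. If those bases are quiet too, I can suggest the deletion. If only the adenines are quiet, I will tell her that these data do not establish a domain.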